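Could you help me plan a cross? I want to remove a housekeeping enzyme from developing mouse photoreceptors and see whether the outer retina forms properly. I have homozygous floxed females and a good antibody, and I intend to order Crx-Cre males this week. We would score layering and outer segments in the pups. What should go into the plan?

Order the 219-kb BAC-Crx-Cre specifically. The 12-kb line of the same name also deletes in retinal pigment epithelium, so its defects can't simply be assigned to photoreceptors. In HSP90α-null mice, deleting HSP90β with the 12-kb line yields undersized animals with retinal whorls. With the BAC line, growth and early layering hold up, though most outer segments don't form. That contrast isn't established beyond this pair, but other tissues probably need your enzyme. Breed from BAC males, and confirm protein loss on retinal sections, since whole-retina blots can miss it.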